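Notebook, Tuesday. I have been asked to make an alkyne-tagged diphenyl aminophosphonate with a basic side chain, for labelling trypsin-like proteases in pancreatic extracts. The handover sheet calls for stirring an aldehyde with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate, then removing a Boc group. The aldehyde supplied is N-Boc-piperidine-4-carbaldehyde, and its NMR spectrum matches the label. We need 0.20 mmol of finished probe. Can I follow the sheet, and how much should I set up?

Boc gives trouble in this condensation when the side chain is the open chain of lysine or ornithine. Mono-Boc 5-aminopentanal closes onto its own aldehyde, and the doubly protected version barely gives product, perhaps because the Lewis acid strips one Boc. For that target I would use 5-azidopentanal.

My aldehyde, though, is a piperidine. Its protected nitrogen has no hydrogen and is already held in a ring, so that cyclisation is unavailable. Boc is workable here, and I will follow the sheet.

I will stir the three components with the copper triflate in dichloromethane for 16 hours at room temperature, purify the product, and remove Boc with trifluoroacetic acid. I expect roughly 30–50% from the condensation, although that range rests on few examples. Taking 30%, and assuming 80% for deprotection until I have piloted it, I need 0.20/(0.30 × 0.80), or about 0.85 mmol of aldehyde. NMR and mass spectrometry will tell me whether Boc is gone and whether the alkyne and both phenyl esters remain.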